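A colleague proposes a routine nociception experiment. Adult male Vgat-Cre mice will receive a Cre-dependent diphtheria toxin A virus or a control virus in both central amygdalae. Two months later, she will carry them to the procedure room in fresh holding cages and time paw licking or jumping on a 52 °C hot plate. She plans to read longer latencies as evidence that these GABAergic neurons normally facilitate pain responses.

The proposal would compare epileptic mice with healthy ones. Essentially every male has recurrent seizures two months after this ablation, probably through loss of feedback inhibition onto posterior basolateral amygdala neurons, and mortality exceeds a third by four months. Both the holding cage and the plate are the sort of novel surroundings in which seizures occur. A postictal mouse could appear insensitive to heat, while forelimb clonus could pass for a paw response.

She should film both groups through the holding-cage transfer at two months, review unexplained deaths, and obtain blind ratings on the modified Racine scale, which runs from facial movements at 1 through falling at 5 to death at 6. One calm recording will not clear an animal.

On finding seizure signs or unexplained immobility, she should turn first to synchronized video and EEG across transfer and testing in a subset of each group. Latencies should be analyzed with and without trials overlapping seizures or recovery, although epilepsy may influence the others too. I recommend approval once seizure assessment is added and the conclusion is reframed around an ablation that also causes epilepsy.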